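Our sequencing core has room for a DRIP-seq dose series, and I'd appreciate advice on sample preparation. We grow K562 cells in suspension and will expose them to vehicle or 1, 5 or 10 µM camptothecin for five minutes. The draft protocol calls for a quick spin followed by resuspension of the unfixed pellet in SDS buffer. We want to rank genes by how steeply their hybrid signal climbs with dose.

Build a drug-free resealing period into the harvest. Otherwise SDS will destroy topoisomerase I while it still holds DNA open, leaving nicks that seem to release adjacent R loops. Higher doses trap more enzyme, so the loss could flatten your curves and scramble the ranking. Deeper sequencing cannot restore those hybrids.

1. Pellet the cells promptly, discard the drug, and wash in warm PBS.
2. Resuspend in drug-free medium at 37°C.
3. Time the final spin so that every tube, including vehicle, has spent 15 minutes out of treatment.
4. Lyse in SDS/proteinase K at room temperature.
5. Add equal hybrid spike-in before immunoprecipitation. Divide each region's IP-to-input signal by the spike-in's, then compare with vehicle. This corrects for pull-down efficiency but cannot detect extraction loss.

Fifteen minutes is not established across the genome or across doses. Before making libraries, use qPCR at a few strongly expressed genes to compare zero and 15 minutes at your top dose. Because hybrids can change during the wait, confirm leading hits by ChIP of inactive RNase H1 in cells fixed as treatment ends.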